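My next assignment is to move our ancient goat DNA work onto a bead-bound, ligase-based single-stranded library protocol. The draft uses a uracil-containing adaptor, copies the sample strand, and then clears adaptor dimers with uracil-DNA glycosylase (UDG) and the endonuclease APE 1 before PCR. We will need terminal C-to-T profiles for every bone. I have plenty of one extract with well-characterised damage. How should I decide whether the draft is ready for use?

Most people would make a library, look at yield, insert size and mapping rate, and approve the protocol if those were fine. That will not answer my question. In ancient DNA libraries made with TACS-TOPO, a single-stranded method that uses topoisomerase, a uracil adaptor plus these two enzymes removes the 3′ C-to-T signal while all three measures stay normal. The 5′ signal remains, and copying the strand beforehand gives no protection.

That finding may or may not carry over to our bead protocol. If it does, genuine goat DNA would look only half authenticated. Since UDG will meet uracils that I need to read, I will test the step directly.

First, I will take the well-characterised extract through the draft, stopping just before digestion.

Second, I will divide the preparation equally, giving one half both enzymes and the other neither. The halves then share their extract, adaptor and ligation.

Third, I will amplify both identically with a uracil-tolerant polymerase and compare yields.

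Fourth, I will sequence both shallowly, process the reads alike and plot substitutions against distance from each end separately.

If both halves retain the signal equally and yield holds up, digestion can stay. If both lack it, I cannot pin the loss on the enzymes, so I will inspect read trimming and compare a library made with a dSpacer, a stable residue lacking a base, in place of the adaptor's uracil.

If only the digested half loses signal, the first thing to try is that dSpacer adaptor with both enzymes omitted. In TACS-TOPO this keeps damage at both ends but lets more dimers through at very low input, so I would judge our version by its damage plots and a gel.

I will schedule the split first and approve the version that preserves both ends.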